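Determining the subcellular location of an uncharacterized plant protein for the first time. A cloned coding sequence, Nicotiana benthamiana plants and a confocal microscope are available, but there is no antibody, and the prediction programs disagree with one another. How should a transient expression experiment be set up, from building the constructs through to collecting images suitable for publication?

Make both N-terminal and C-terminal fusions to monomeric GFP, since either tag position can mask a targeting signal. Use a binary vector with a moderate promoter such as UBQ10, add a short flexible linker, remove the stop codon for the C-terminal fusion, and sequence both.

Transform Agrobacterium GV3101 and resuspend overnight cultures in 10 mM MES pH 5.6, 10 mM MgCl2 and 150 µM acetosyringone at an OD600 of 0.1 to 0.3. After two hours, infiltrate the undersides of leaves on four- to five-week-old plants. Include free GFP and an uninfiltrated control, adding p19 only if expression is weak.

Image the lower epidermis at two and three days, mounted in water, with a 40x or 63x water objective. Excite at 488 nm and collect at 500 to 530 nm, recording chlorophyll separately above 650 nm. Favor dim cells, since overexpression causes mislocalization. Then repeat with mCherry markers for the candidate compartments. The vacuole presses cytoplasm into a rim resembling plasma membrane, so look for cytoplasmic strands.

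For publication, scan sequentially at one Airy unit without saturation, and show single channels, merges and scale bars, representative of three independent infiltrations. Confirm intact fusions with an anti-GFP blot, because cleaved GFP fills the nucleus and cytoplasm. If the orientations disagree, try an internal tag or test which complements a mutant.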